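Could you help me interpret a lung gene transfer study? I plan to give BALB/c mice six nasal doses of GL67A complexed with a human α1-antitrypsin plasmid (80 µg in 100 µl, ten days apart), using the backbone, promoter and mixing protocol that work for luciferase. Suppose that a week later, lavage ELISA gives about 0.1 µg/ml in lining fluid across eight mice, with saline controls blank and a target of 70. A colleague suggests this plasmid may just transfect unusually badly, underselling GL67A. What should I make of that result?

The gap between 0.1 and 70 µg/ml is 700-fold, so any explanation has to be measured against that. Your colleague is right that plasmids can differ: insert size, CpG content and preparation quality all affect delivery or expression. But GL67A binds DNA mainly through its phosphate backbone, with little regard for sequence, and you are keeping the backbone, promoter and mixing protocol that already work. The antitrypsin coding sequence is also somewhat shorter than that of firefly luciferase. A difference of a few fold is plausible, but hundreds of fold would require a badly defective construct or preparation. Even a tenfold improvement would leave you 70-fold short. Success with luciferase is no contradiction, since it is detectable in tiny amounts.

The measurement could also understate expression. Lavage dilutes lining fluid by roughly tens of fold to a hundredfold, so confirm that your figure includes that correction, as your wording implies. The remaining uncertainty in recovery and dilution is probably a few fold. Likewise, sampling a week after dosing may miss the peak, but a useful replacement therapy would have to hold its level between doses.

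I would read the result as real but low expression of human antitrypsin, supported by the blank saline controls, at about 0.14% of target. This GL67A formulation and regimen fall far short of the required level in mice, and an unusually poor plasmid is an unlikely explanation. Closing the gap would probably take a substantially more efficient delivery system.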